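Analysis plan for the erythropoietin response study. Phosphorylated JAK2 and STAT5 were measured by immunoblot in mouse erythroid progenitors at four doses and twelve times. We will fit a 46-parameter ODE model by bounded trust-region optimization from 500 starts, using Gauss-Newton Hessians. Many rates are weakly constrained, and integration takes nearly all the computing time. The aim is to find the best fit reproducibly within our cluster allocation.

Each step will minimize the quadratic model, within the trust radius, over the plane spanned by the gradient and Newton direction. Solving over all 46 dimensions adds negligible cost but usually yields fewer successful starts per gradient evaluation, probably because that step is more exposed to Hessian errors.

Because findings differ between laboratories, we will first run both solvers from shared starts. Success will mean finishing within two negative log-likelihood units of the best pooled fit. We will report successes and successes per gradient evaluation, adopting the exact solver only if it is clearly better.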